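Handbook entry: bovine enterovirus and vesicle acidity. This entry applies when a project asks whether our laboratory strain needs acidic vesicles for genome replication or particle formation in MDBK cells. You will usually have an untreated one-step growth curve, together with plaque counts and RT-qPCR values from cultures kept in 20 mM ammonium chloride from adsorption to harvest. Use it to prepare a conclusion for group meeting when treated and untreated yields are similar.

Final yield can depend on when cells first meet the inhibitor, so an exposure spanning the whole cycle does not test every stage within it. How often this matters is unknown, so check it directly.

1. Mark the exponential phase on your growth curve, because timings borrowed from another system may miss it.
2. Begin treatment in different wells after adsorption, just before that phase, at its midpoint, at its close and on the plateau. This step matters most, since a midpoint dose can suppress production that an early dose leaves intact.
3. Keep additions near the rise less than a sixth of a cycle apart, because sensitivity can be brief.
4. Freeze a companion well at each addition to distinguish stalled accumulation from loss.
5. Match medium changes and harvest together so that handling is equal. Calculate log10(treated/control) for plaques and RNA at each start time.
6. Measure vesicle pH and repeat with bafilomycin, because ammonium chloride has other effects.
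7. Report no requirement only if all additions leave yield intact with neutralization confirmed.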